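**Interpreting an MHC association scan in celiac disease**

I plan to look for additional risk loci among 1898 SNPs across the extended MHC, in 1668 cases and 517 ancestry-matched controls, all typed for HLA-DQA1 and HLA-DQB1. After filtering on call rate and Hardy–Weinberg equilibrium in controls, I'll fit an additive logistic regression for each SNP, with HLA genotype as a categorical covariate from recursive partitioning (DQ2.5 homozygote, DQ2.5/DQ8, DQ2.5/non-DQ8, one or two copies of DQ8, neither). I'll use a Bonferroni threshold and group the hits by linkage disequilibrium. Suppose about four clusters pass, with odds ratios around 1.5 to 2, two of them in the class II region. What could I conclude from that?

A significant SNP here carries information beyond your five HLA categories. Whether that means a new locus depends on how much known DQ risk remains within them.

Quite a lot could remain. The DQ2.5/non-DQ8 group combines DQ2.5/DQ2.2 individuals, whose second DQB1*02 copy gives them risk approaching that of homozygotes, with carriers whose other haplotype is neutral. Those risks differ by roughly severalfold. The "neither" group mixes DQ2.2 carriers with people at almost no risk, and DQ2.5 formed in trans from DQ2.2/DQ7 also needs correct assignment.

Linkage disequilibrium across the MHC is strong, so a SNP tagging one of these haplotypes could readily show an odds ratio of 1.5 to 2 with no effect of its own. The class II clusters are most suspect, but extended haplotypes can carry such signals over megabases. Bonferroni correction won't remove them, and separate clusters can simply tag different DQ haplotypes.

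You already have the typing to check this. Refit with fuller DQA1–DQB1 genotypes, including DQ2.2, DQ7, trans pairing and DQB1*02 dose, then condition the lead SNPs on one another. Seek replication for any survivors.

Until then, you could conclude that about four clusters mark risk that your covariate misses, but not that they are additional loci independent of HLA-DQ.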